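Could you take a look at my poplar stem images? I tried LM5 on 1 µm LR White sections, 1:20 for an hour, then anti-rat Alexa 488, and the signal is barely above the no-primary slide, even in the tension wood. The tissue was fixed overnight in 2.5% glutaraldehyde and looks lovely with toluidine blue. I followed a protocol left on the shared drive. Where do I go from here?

I can't see images here, but I suspect glutaraldehyde and lignin autofluorescence are hiding the signal. Galactan generally survives fixation, and tension wood should label. Check an unstained section first: if it glows, start at step 1, and if it's dark, start at step 2.

1. Quench with fresh 0.1% sodium borohydride in PBS for 10 minutes before blocking. Staining with 0.1% toluidine blue after labelling dampens lignin fluorescence, and an Alexa 647 secondary avoids much of both.
2. Try fresh LM5 at 1:5 to 1:10 overnight at 4 °C, then secondary at 1:100. If your protocol uses 500 mM NaCl, as CCRC antibody protocols often do, try 100 mM for the washes and secondary, because high salt can weaken LM and JIM binding. Run JIM5 alongside, since failure of both points to the secondary, buffer or imaging settings.

If background persists, fix new stems in 4% formaldehyde with at most 0.1% glutaraldehyde. Compare slides at identical exposures, looking closely at the G-layer's outer boundary.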